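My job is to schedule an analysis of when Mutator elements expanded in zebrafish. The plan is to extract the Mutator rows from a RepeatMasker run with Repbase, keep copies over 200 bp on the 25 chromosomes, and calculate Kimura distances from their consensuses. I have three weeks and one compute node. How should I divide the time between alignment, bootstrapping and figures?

Everything on that schedule depends on a filter that selects by an inherited name. Names passed from a reference to its matches are only as good as the original identification, so errors arrive a whole family at a time. Resampling those matches can't expose them.

Here the names come straight from Repbase, whose zebrafish Mutator entries have lacked recognisable Mutator transposases. I could get thousands of copies, a tidy divergence peak and narrow intervals, and then date a "Mutator expansion" with no evidence that it involved Mutator. The length cutoff wouldn't help.

So the first week goes to testing the families against the catalytic domain, using our release, since entries change. I'll translate each consensus in six frames and compare it with diverse Mutator, hAT and P transposases, leaving the tested entries out of the references. Candidates go into a curated DDE alignment, where the three catalytic residues and their conserved surroundings must line up. Divergent known Mutator elements, withheld from the references, should pass if my test is sensitive enough. Meanwhile, the node can run tBLASTn for missed families, which face the same test.

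I'll book the remaining fortnight only for validated families. If there are none, I'll deliver "none confirmed", with the raw count in a footnote.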